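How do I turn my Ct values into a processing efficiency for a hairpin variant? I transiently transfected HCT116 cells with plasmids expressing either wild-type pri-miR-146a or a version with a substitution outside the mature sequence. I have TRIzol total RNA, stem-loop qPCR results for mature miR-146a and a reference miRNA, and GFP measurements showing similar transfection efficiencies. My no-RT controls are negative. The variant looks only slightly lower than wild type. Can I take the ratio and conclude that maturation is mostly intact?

Not yet, because both measurements may include plasmid. DNA comes through TRIzol, and stem-loop assays can respond to DNA encoding the precursor, hydrolysis probe or not. A similar DNA contribution in both samples pulls their ratio toward one, so a severe defect could look mild. Your negative controls do not settle this, as most of the DNA signal appears only after reverse transcription.

Here is how to get a usable ratio.

1. For every sample, including an empty-vector control, assemble 5 µg RNA, 4 units of RNase-free DNase I, 2 µL of 10× buffer and 40 units of RNase inhibitor, made up to 20 µL with water. Prepare a twin tube without DNase.
2. Put each plasmid, free of RNA, through the same pair of treatments and all later steps.
3. Give all tubes one hour at 37°C. Add EDTA to 5 mM, heat for 10 minutes at 75°C, and move them to ice.
4. Remeasure the RNA and adjust it to 2 ng/µL. Reverse transcribe 5 µL in a 15 µL reaction, then run the qPCR. Going above about 20 ng can distort normalization, particularly against U6.
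5. Look at the plasmid-only reactions first. Signal without DNase shows that your assay is susceptible, and its loss with DNase shows that digestion works.
6. Calculate ΔCt = Ct(miR-146a) − Ct(reference). For each construct, fold inflation is about 2^(ΔCt treated − ΔCt mock). The effect varies widely and is documented for only a few assays, so you cannot borrow a correction factor.
7. Using treated samples only, calculate E = 2^(−ΔCt). Relative mature yield is (E variant − E empty)/(E wild type − E empty).

Repeat this across independent transfections. Before attributing any difference in yield to processing, check in the digested RNA that both constructs produce comparable primary transcript.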